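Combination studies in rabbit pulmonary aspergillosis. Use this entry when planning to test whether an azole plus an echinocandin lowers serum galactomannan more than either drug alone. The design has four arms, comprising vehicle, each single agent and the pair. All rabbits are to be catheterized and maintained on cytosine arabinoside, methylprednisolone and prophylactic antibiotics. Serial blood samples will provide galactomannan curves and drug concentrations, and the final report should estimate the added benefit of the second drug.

The usual practice is to presume that rabbits start negative and assay all sera afterward, but some already have an index above 3 before inoculation and remain level throughout. Their response cannot be interpreted, and an uneven share of them can distort the comparison between arms. Allow for losing as much as a third of the response data, bearing in mind that this comes from limited experience and has not been surveyed.

1. Assay on receipt, and repeat positives during acclimatization. The readings are most likely false positives, and some animals may bring them along.
2. Assay again when preparation is finished, and read the results before allocation. This matters most, because preparation might itself create the signal and this is the last chance to act. Disqualify values above 3 and repeat weaker positives, as no optimal threshold has been defined.
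3. If an animal stays positive from receipt, try a screened reserve and check the supplier and feed. This uses extra rabbits, and it remains to be seen whether it prevents data loss.
4. If an animal becomes positive after preparation, test the drugs and fluids and review the feed first. A shared source could affect its replacement too.
5. If a high baseline is discovered after inoculation, remove that rabbit's galactomannan data and keep its drug concentrations. Do not subtract the baseline, because the resulting zeros would credit its treatment with total suppression.
6. Base exclusions on pre-inoculation values and list them by arm, so that treatment outcome cannot influence them.
7. Before estimating added benefit, verify that retained vehicle animals show rising galactomannan and that all four arms remain large enough to compare.

Subsequent sera from negative animals may be batched. After a wholly negative batch, reduce reserves to a few but continue screening. Admit a rabbit to inoculation only with a negative baseline on record.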